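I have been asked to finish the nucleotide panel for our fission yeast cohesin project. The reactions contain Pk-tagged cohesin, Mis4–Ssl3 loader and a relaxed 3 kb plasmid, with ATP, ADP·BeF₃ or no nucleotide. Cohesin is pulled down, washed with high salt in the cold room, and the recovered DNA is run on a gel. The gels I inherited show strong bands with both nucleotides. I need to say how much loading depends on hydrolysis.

What could hold that plasmid when hydrolysis is blocked? Cohesin and its loader form a gripping intermediate, enclosing DNA between the loader and Smc3 before it enters the main ring. That enclosure survives cold salt, so it could explain the entire analog band. Cutting the plasmid won't help, because linear DNA slides out of either state. I need a long, warm salt incubation, which removes the intermediate and leaves loaded cohesin bound.

I'll stop in cold 750 mM NaCl and capture at 4°C, omitting nucleotide and analog from then on. After one cold wash at 750 mM and three at 500 mM, I'll split the beads. Half will spend 60 minutes at 32°C in 500 mM NaCl, and half will wait in that buffer on ice. Then I'll save the supernatants, wash in cold high salt, rinse in 100 mM NaCl and elute.

Completed loading is twice the warm half's DNA divided by input, judged against the no-nucleotide background. I'll confirm that cohesin stayed on the beads and that linearization releases the surviving DNA.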